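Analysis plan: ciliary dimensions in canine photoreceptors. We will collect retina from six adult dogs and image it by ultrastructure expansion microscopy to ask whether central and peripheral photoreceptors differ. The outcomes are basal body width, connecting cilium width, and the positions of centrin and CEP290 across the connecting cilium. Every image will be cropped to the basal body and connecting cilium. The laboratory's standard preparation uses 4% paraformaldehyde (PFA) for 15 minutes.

Brief fixation becomes a problem in dog retina when outer segments must be imaged, because they break and swell unevenly. Such work calls for 3 hours in 4% PFA followed by 24 hours in 2%. All our outcomes lie within the basal body and connecting cilium, which brief fixation preserves adequately. We will therefore use the standard preparation.

1. Remove the cornea, lens and vitreous, and fix the eyecup in 4% PFA for 15 minutes.
2. Take 5 mm punches at predefined central and peripheral positions, and lift the neural retina from the pigment epithelium.
3. Incubate overnight at 37°C in anchoring solution containing 2% acrylamide and 1.4% formaldehyde.
4. Soak in monomer solution without initiators for 90 minutes. Polymerize with initiators for 45 minutes on ice, followed by 60 minutes at 37°C. Record the starting gel diameter.
5. Denature in SDS buffer at 95°C for 90 minutes. Expand, and label acetylated tubulin together with centrin or CEP290.
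6. Divide each gel's final diameter by its starting diameter, expecting about 4.2.
7. Check local expansion by dividing the connecting cilium's acetylated tubulin width by 201 nm, expecting about 3.8. This reference comes from mice and assumes a conserved width. It will serve only as a quality check, since calibrating cilium width against itself would erase any regional difference.
8. Confirm that centrin lies inside the axoneme and CEP290 outside it.
9. With region labels concealed, measure widths and protein positions from intensity profiles drawn perpendicular to the ciliary axis. Divide by the corresponding gel factor, treating absolute sizes as approximate because tissue and gel can expand differently.
10. Average the cells within each region of each dog. Report the mean central minus peripheral difference with a 95% confidence interval, using the dog as the unit of replication.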